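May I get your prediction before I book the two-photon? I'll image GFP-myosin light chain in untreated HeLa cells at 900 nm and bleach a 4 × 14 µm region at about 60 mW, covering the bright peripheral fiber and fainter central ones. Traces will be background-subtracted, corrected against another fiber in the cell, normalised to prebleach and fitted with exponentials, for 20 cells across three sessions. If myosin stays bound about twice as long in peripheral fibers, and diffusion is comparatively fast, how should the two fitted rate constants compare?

Your recovery signal comes from fluorescent light chain replacing bleached light chain. When diffusion is fast and the fiber is at steady state, replacement is limited by how quickly bleached molecules leave, so the fitted rate approximates the off-rate, the reciprocal of residence time. The peripheral fiber's greater brightness changes the amplitude, which normalisation removes, without itself changing the rate. If residence times were equal, you should see matching rates despite the different intensities.

The main competing signal is free GFP-light chain in the surrounding cytoplasm. It makes up a larger share of the light over a faint central fiber and could make that fiber seem to recover faster. To distort the comparison, though, it would have to recover on a timescale close to that of binding. Free protein should refill a strip 4 µm wide in roughly a second or less, whereas fiber myosin typically exchanges over tens of seconds or longer. Local background subtraction, with the earliest frames omitted or fitted as a fast component, should deal with it.

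I also considered whether the bleach could cut the fibers, since you would then be measuring retraction and repair. That depends on dwell time and focusing as well as power, but a brief scan at 900 nm and about 60 mW is a plausible bleaching condition. Severing would be conspicuous as recoiling ends and a widening gap, so you would see it in the first cell.

I would book the microscope and expect the peripheral rate constant to be about half the central one, with a recovery half-time about twice as long. Extract separate traces for the peripheral and central fibers within the bleached box, let each plateau vary in the fit, and record for several peripheral half-times so that slow exchange isn't mistaken for an immobile fraction.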